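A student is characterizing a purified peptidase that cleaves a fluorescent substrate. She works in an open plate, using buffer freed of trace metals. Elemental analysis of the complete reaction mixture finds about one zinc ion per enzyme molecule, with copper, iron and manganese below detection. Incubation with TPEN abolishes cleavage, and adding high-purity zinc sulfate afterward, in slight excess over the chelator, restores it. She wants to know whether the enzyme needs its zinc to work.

Loss and recovery of this kind arise when a chelator takes a metal from its binding site and fresh metal refills the vacancy. The interpretation depends on which metals were there to be taken.

In cells, copper is among them. TPEN can capture even tightly bound Cu(I), because oxygen converts the captured ion to Cu(II), which TPEN holds far more strongly. Added zinc occupies the chelator and prevents this, so rescue is expected whichever metal matters. Cell experiments therefore need a permeant Cu(I)-selective chelator, such as PSP-2, and its copper-loaded form alongside TPEN.

Here, however, the whole mixture has been analyzed, and it contains zinc without detectable copper, iron or manganese. Although the plate is open to air, there is no copper to trap, and a copper chelator would add nothing.

The student should accept the usual reading that her enzyme requires zinc. She can finish with the ordinary replicates, a vehicle control and an enzyme-free blank, titrating the added zinc because a large excess inhibits many peptidases.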